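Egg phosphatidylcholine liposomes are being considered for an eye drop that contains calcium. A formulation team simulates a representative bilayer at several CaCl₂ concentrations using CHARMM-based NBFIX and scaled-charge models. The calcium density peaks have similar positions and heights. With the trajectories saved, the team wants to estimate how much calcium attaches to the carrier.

**1. Do the peaks establish that either model will give the same estimate?**

No. A peak includes both calcium touching lipid and calcium surrounded by water between the headgroups. NBFIX discourages touching without necessarily moving ions to another depth, so it can produce a similar peak with far less attachment.

**2. What should the team calculate?**

They should tally, frame by frame, the distinct ions within 0.325 nm of any phosphate or ester carbonyl oxygen, using periodic distances. The first Ca–O radial distribution minimum confirms that cutoff. They then divide the mean tally by the total lipid number and plot it against bulk molarity, which is 55.5 times the ion-to-water ratio far from the membrane. The curves are trustworthy only if ions come and go repeatedly.

**3. What changes for a carrier containing phosphatidylserine?**

Carboxylate oxygens must be selected too, or real contacts will be missed. NBFIX may then bind as strongly as scaled charges, or more strongly. Results vary, so the team should test both at equal bulk molarity.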